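How do you know that a tool has reached every cell you meant it to?

Soon after a mouse heart attack, fibroblasts make the protein αSMA. A fluorescent reporter meant to flag them misses most at first, probably because it trails the protein. The dark fraction therefore contains many activated cells, blurring its differences from the bright fraction.

In cultures given three or more premixed plasmids, many cells express only some, for unknown reasons. Counting everything with one marker as fully equipped understates what a fully equipped cell produces.

In both, coverage is presumed, and the exceptions shrink the measured effect.

Exercise.

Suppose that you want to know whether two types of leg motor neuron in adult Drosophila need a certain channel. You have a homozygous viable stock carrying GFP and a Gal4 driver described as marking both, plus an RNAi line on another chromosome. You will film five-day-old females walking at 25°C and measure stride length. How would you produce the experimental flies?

Solution. The driver's description is standing in for a measurement, as the reporter and single marker did. A neuron type that escaped knockdown would keep working, so normal strides could lead you to dismiss a channel that matters.

A relevant precedent comes from third instar larvae. One copy of the RRa-Gal4 driver-GFP chromosome can label essentially only the motor neuron aCC, whereas two add RP2. An ordinary outcross there counts as aCC-only, and RP2 experiments need homozygous larvae. Labs disagree on this, and for your driver it is only a suspicion.

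Changing the harvest day or adding colours wouldn't test it. Instead, compare one-copy and two-copy females at five days, scoring GFP in each neuron type. If one type needs two copies, bring the driver in from both parents, match that dosage in controls, and verify knockdown in both types before filming.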